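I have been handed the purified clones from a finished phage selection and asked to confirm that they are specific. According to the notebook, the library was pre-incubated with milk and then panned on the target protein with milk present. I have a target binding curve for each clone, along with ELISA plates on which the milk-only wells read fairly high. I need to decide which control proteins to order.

I am tempted to consider milk dealt with, but depletion does not guarantee that its binders are gone. If milk contains a relative of my target, a clone could bind both equally well while ignoring unrelated controls. Those high wells make this more pressing.

I will check milk's proteins for relatives by fold as well as sequence, and order any I find first, in purified form. Then I will titrate relative and target identically and calculate Kd(relative)/Kd(target) for each clone. A value near one means that it cannot tell them apart.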